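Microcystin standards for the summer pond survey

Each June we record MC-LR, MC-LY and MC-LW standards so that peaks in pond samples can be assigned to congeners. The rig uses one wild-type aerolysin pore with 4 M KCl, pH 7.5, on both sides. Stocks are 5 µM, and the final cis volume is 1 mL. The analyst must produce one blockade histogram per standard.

1. Load only 10 µL of MC-LR stock (50 nM), or at most 5 µL of MC-LY or MC-LW (25 nM). Aerolysin captures efficiently and releases slowly, so heavier loading creates two-level, often persistent blockades that obscure identity.
2. Record the whole set at 160 mV, because MC-LY and MC-LW linger at 100 mV.
3. When counts are low, examine the trace before pipetting, since an occupied pore also yields few events. For stepped or stuck blockades, dilute and check the voltage. For clean ones that return to baseline, keep recording.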